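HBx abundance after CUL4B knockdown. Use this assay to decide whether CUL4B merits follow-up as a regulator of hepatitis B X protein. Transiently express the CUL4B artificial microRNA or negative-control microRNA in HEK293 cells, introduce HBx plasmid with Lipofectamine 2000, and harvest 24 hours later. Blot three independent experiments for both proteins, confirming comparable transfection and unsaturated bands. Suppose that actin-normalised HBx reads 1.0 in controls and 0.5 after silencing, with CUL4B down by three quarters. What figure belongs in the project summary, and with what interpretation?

I'll trace HBx from plasmid to band. The plasmid first has to enter cells, and a twofold delivery difference could explain the result, but transfection was confirmed to be comparable. It is then transcribed and translated alongside a microRNA construct in both arms, so competition for expression machinery should be similar. CUL4B could affect either synthesis or subsequent degradation, and a single harvest at 24 hours won't tell me which.

Could the microRNA be acting through another gene? Partial matches do repress unintended transcripts, usually modestly. To explain this result, those effects would have to halve HBx relative to actin. I can't exclude that with one sequence, but the intended target is down by three quarters, and HBx binds DDB1, the adaptor of CUL4 ligases. I find an on-target effect more likely, and confirming it is a job for the follow-up.

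Next comes lysis, where some overexpressed HBx may remain in an insoluble pellet. An equal fractional loss cancels in the ratio, so knockdown would have to halve the extractable share to mimic this result, and nothing here suggests that. Likewise, some of this small, roughly 17 kDa protein may pass through the membrane during transfer, but that should affect neighbouring lanes similarly. Finally, the bands are unsaturated, and I have no reason to expect the doubling of actin needed to create the difference through normalisation.

I would therefore report 0.5 relative to control, with the spread across experiments: "Reducing CUL4B by about 75% lowered actin-normalised HBx by about 50% in transiently transfected HEK293 cells (three independent experiments)." CUL4B merits follow-up as a positive regulator of HBx abundance. I'd next use a second microRNA or resistant CUL4B rescue to confirm specificity, then measure HBx mRNA and protein half-life before calling the effect stabilisation.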